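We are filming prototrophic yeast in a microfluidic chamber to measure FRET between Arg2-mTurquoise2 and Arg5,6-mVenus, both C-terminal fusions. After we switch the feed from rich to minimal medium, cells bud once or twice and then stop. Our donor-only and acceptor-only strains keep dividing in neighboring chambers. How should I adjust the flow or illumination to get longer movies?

Traces like these arise when cells exhaust a stored nutrient they cannot make. Suspect arginine, since two separately harmless fusions on these enzymes can block its synthesis, even though the kinase that contacts Arg2 should be cleaved free of its tag.

This behavior is known only from plates, so verify it on your chip. Run untagged, donor-only, acceptor-only and dual-labeled cells in minimal feed with and without 1 mM arginine. If arginine cures an arrest unique to dual-labeled cells, redesign a fusion before interpreting FRET. Revalidate in each mutant, as incompatible pairs vary with genotype.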